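**Selective loss during preparation**

When the part of a sample that is discarded differs from the part that is kept, preparation shapes the conclusion.

A crab's hormone-storing organs hold one molting hormone mainly in small, easily torn regions. Losing these during dissection can mimic almost complete release. An evenly distributed reference peptide barely changes, and so gives false reassurance.

A statistical filter can be equally selective. Estimates of adaptive evolution often omit very common genetic variants. Without recombination, this overstates adaptation if harmful mutations are being dragged along by beneficial ones, but helps if beneficial mutations are competing. Analysts therefore examine both versions.

*Worked case*

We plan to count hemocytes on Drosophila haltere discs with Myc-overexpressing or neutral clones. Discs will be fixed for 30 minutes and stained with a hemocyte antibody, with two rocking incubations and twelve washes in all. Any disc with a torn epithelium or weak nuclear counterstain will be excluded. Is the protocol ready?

Not without calibration. Surface hemocytes correspond to the crab's vulnerable regions, and the intact epithelium to its reassuring reference: a perfect disc may have lost the cells of interest. If both groups are stripped, recruitment will be missed. Twelve washes won't necessarily do this, because force may matter as much as number.

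Unlike the crab dissector, however, we should not seek complete recovery. As with the genetic filter, some exclusion can help. Unwashed discs carry a fluctuating background of loose hemocytes. Recruited cells probably attach more strongly, so their preferential survival through washing constitutes the signal.

Since results differ between laboratories, verify this locally. With a nuclear hemocyte reporter, mount both groups after each of zero to five gentle 10-minute washes in PBS with 0.1% Tween-20, and after the full staining protocol. Three or four washes should leave controls low and consistent while Myc discs retain more. Keep the antibody protocol only if it preserves that separation, and otherwise count with the reporter.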